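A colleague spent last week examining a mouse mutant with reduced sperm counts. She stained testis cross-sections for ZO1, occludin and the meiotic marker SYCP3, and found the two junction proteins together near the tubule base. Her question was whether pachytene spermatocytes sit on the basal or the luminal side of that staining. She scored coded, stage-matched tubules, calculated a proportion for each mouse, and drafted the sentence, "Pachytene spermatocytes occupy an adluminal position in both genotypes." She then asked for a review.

Her method fits her question, and the sentence can stand. Basal ZO1 and occludin in a mutant deserve a second look whenever they are offered as proof of an intact network. A slice through the mesh can produce similar arcs whether its strands connect or not, and that claim would call for confocal surface views of whole-mount tubules.

Here she asked which side of the junctions a cell lies on. The proteins serve as a depth marker, and each cross-section shows the tubule wall, junctional level, spermatocytes and lumen in order. Gaps elsewhere in the plane of the mesh would not change that order, so whole mounts are unnecessary.

The routine precautions are also in place. Coding limits scoring bias, stage matching accounts for the normal movement of germ cells through the cycle, and one proportion per mouse makes the animal the unit of comparison. She should plot those proportions beside a representative section from each genotype and submit the result as the finding about cell position that she drafted.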